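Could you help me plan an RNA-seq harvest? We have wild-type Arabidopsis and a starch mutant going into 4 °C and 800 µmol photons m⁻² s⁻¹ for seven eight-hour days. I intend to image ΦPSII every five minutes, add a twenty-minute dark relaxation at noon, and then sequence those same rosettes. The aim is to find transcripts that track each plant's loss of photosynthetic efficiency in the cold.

Change the imaging first, because any stress it causes will be in your RNA. Readings more frequent than hourly can substantially inhibit plants under these conditions, although the saturating pulses barely alter the daily light dose. Twenty minutes of darkness may provoke its own response. Sequencing could not separate either effect from the cold.

1. Step the light up, allow a day to acclimate, and collect a warm baseline day.
2. Record Fv/Fm before each dawn and ΦPSII at 60-minute intervals in the light.
3. Cut the noon darkness to two minutes, which allows most fast quenching to relax.
4. Give companion plants of both genotypes the same cold and light, with predawn readings only. Make sure the daytime flashes do not reach them.
5. Compare the groups' Fv/Fm daily and their ΦPSII once at the finish. This matters because the safe interval has not been properly quantified.
6. Harvest everything at the same time of day, and order libraries if the groups agree. If the hourly plants did worse, repeat with longer gaps before paying for sequencing.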